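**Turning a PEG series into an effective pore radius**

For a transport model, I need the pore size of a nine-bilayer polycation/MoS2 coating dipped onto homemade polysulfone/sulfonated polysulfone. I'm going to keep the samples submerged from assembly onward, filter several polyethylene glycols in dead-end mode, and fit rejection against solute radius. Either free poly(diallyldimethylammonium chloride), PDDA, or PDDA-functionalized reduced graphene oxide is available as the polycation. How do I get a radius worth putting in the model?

**Best answer:** Change the preparation first. Kept continuously wet, these coatings can partly peel off in water, and a fit would then mistake exposed support for wider pores in the coating. A short drying step largely prevents the peeling. Choose the functionalized graphene oxide, which sacrifices around 20% of its permeability to drying, about half the loss with free PDDA. Heat the finished samples at 60 °C for 10 minutes before they go into water, leaving some moisture in the support. Then collect your PEG series on those samples and report the fitted radius as that of the briefly dried membrane.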